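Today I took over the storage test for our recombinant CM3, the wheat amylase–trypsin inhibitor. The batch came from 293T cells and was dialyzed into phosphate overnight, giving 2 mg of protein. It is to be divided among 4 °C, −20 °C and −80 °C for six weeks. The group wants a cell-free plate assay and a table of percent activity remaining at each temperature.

I need a working baseline before anything goes into storage. The name suggests amylase or trypsin, but recombinant subunits need not behave like wheat extracts, and human-cell CM3 can lack both activities. I would end up dividing by zero. Insect amylase is no assured rescue either.

I will start with α-glucosidase, which has the best support for this material, though too little to skip a pilot. Each well gets 50 µL of yeast enzyme at about 0.1 U/mL in 100 mM phosphate, pH 6.8, plus 50 µL of diluted CM3. After 10–15 minutes at 37 °C, I will add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and track 405 nm for 20 minutes, comparing blank-corrected slopes with those for dialysis buffer.

I want a dose response from CM3, inhibition from acarbose and nothing from a mock purification. A flat CM3 curve would send me to a second α-glucosidase source before I blamed the protein. At six weeks, each table entry will be 100 × IC50(fresh) / IC50(stored).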